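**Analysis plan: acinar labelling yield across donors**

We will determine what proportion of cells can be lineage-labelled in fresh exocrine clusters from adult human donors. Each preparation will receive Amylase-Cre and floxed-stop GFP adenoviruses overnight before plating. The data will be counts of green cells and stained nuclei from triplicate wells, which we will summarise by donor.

All preparations will be exposed overnight at 4°C, at a multiplicity of infection of 100 per virus, because conventional exposure at 37°C labels fewer cells in this design. Clusters will then be washed, plated directly, and cultured for five days at 37°C, since GFP barely appears without rewarming.

Yield will be green cells divided by nuclei, averaged within each donor. We anticipate roughly three in ten. Any fluorescence in reporter-only wells will be resolved first. Delayed promoter silencing and better delivery are both possible reasons for the advantage, and we will use cold exposure regardless.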